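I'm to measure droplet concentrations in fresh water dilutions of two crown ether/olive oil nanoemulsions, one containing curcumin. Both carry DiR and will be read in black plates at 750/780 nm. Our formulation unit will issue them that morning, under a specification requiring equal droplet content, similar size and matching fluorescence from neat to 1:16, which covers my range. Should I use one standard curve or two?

A drug sharing droplets with a reporter gives me pause, since anything that changes signal per unit masquerades as a change in amount. Anti-androgens can inflate resazurin cell counts that way, apparently by increasing dye conversion per cell. And curcumin dims DiD, however distant their spectra, so a shared curve would undercount those droplets.

But that error requires unequal brightness. My dye is DiR, which curcumin essentially spares in this carrier, and the specification already demands that these very lots match across my range. That is the comparison that qualifies a reporter. I'll resuspend the droplets and use one curve.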